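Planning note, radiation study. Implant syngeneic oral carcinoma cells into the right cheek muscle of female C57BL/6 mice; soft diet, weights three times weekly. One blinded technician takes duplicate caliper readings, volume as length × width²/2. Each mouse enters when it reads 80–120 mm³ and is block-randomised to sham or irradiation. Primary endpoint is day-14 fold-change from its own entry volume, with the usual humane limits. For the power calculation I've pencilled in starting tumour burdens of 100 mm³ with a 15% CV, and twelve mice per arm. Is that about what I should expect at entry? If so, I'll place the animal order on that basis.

Readings spread evenly between 80 and 120 mm³ would average 100 with a CV near 12%, so 15% is a reasonable allowance for the numbers in the notebook. But the entry rule guarantees that tightness, whatever is actually between the caliper jaws.

For a tumour inside cheek muscle, the jaws also enclose skin and overlying muscle. A roughly round mass reading 100 mm³ by this formula is about 5.8 mm across. If normal tissue contributes 1 mm to each dimension, the tumour is nearer 55 mm³, and if it contributes 2 mm, it is under 30. Those thicknesses are only illustrative, but they show how modest differences in implantation depth could make real burdens both smaller and much more variable than pencilled in.

Duplicate readings reduce random error, blinding prevents biased measurement, and randomisation balances the arms, so I'm not worried about a systematic allocation problem. None of them removes tissue that is included every time. Dividing by each mouse's entry volume doesn't cancel it either, because normal tissue makes up more of a small reading than a large one. Growth would be compressed, and a regressed tumour could still register as a sizeable lump, particularly with swelling after irradiation. Soft diet and weighing protect the animals but don't bear on this. The study could run perfectly and still be underpowered, especially as power depends on the spread of day-14 fold-change, which the entry window doesn't fix.

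I wouldn't place the full order on those figures yet. First implant about six mice and, when each reaches the caliper window, measure the tumour itself by ultrasound or MRI, repeating both measurements at day 14. If imaging and calipers agree reasonably, keep the calipers. If the imaged tumours are substantially smaller or more variable, as I expect, use imaging for entry and endpoint. In either case, size the order from the pilot's spread in log fold-change, taken conservatively given so few animals, and keep twelve per arm only if that calculation supports it.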